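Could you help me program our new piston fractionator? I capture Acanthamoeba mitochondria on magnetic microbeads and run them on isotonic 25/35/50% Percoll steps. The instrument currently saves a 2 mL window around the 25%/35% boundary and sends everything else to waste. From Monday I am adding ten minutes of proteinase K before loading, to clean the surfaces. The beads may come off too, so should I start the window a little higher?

Intact mitochondria can band denser after brief proteolysis, so set your main window at 35%/50%. Digestion probably detaches light membranes from other organelles that were buoying them up. Losing beads is no reason to aim higher, since untreated mitochondria reach the same interface with or without them.

On Monday, wash out any protease inhibitors and set aside an undigested portion. Treat the rest at room temperature, using a dose that spares intermembrane-space proteins. Chill, add PMSF to 0.5 mM, and dilute with two volumes of cold buffer containing inhibitors. Pellet at 12,000 g for 6 minutes and resuspend gently. Run both portions in swinging buckets at 42,000 g for an hour at 4 °C.

Most importantly, turn off the waste diversion and save 2 mL from each interface separately. Assay mitochondrial and contaminant markers, and confirm integrity by protease protection. Expect the undigested material in your old window and the digested material one step below. Evidence for this shift is limited to one strain, so fix the program only after seeing your own pair.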